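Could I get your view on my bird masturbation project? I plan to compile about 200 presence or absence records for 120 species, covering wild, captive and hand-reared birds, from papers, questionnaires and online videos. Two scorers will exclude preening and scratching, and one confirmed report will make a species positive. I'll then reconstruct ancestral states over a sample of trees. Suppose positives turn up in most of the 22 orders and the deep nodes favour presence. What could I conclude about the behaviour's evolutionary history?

My first thought is whether kept birds could be creating the pattern. Hand-rearing can redirect sexual behaviour towards people or objects, and confinement can remove access to mates, so husbandry could affect how often the behaviour occurs and what it is aimed at. But the trait being scored is whether a species does it at all. A captive bird still uses its species' own sexual motivation and copulatory movements, and wild birds also encounter arousal without a willing partner. To overturn the result, husbandry would have to create the behaviour across many distantly related orders that otherwise never show it. I find that much less likely than captivity making an existing behaviour easier to see. Since the records include wild birds, I can also check this by repeating the reconstruction without hand-reared birds and then with wild records alone, expecting wider uncertainty as the sample shrinks.

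I then wonder about the unevenness of the evidence. With fewer than two records per species on average, an absence often means only that nobody noticed, while videos and questionnaires favour positives. Missed positives would tend to hide an ancient origin, whereas selective reporting could inflate support at deep nodes. That makes me cautious about the exact probabilities, the percentage of species and any apparent losses. It cannot, however, invent confirmed occurrences in most of 22 orders, and excluding preening and scratching deals with the most obvious false positives.

I would conclude that masturbation is phylogenetically widespread in birds and that the propensity is most likely ancient, plausibly present in the common ancestor of the sampled orders. Extending that to all living birds would need both palaeognaths and neognaths to be represented. Repeated origins remain possible but are the less economical reading. I would present the result as support for an ancestral behavioural capacity, leaving its frequency in nature and any adaptive function as separate questions.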